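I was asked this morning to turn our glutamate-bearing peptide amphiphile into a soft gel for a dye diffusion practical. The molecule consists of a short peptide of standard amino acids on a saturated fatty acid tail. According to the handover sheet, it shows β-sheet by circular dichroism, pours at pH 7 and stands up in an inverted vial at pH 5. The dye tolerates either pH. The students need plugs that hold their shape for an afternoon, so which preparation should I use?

Acidify to pH 5 and let it gel. I would hesitate if I were photopolymerizing a diacetylene amphiphile, because suppressing charge can strengthen assembly yet reduce that reaction, apparently by changing the packing. In that case I would start with the neutral liquid and compare polymer absorbance across pH. But this tail is saturated, so there is no such reaction to lose. Physical assembly is all I need, and gel strength is the right thing to judge. I'll cast the plugs and check that one lasts the afternoon.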